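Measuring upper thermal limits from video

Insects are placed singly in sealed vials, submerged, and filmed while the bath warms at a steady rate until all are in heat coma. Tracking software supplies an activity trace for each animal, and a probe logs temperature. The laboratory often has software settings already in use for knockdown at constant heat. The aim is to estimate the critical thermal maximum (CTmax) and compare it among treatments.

A quick analysis that keeps the existing noise threshold and takes the last nonzero activity is more likely to overstate CTmax than to understate it. Two errors compete. Missed twitches make the endpoint early, whereas bubbles, debris or flicker after coma make it late. The first can dominate under constant heat, while the second probably dominates during long recordings in warming water. Establish the direction separately for each type of assay.

1. Measure noise for each species and assay. Record dead insects or empty vials over the whole ramp, check whether the signal rises with temperature, and use its maximum per bin as the threshold.
2. Sum activity in bins of about 15 seconds, subtract the threshold, and replace negative values with zero.
3. Plot activity against measured temperature. It should peak and then collapse. Inspect the footage behind any much later endpoint. Tightly clustered endpoints may mark a shared artifact or the end of filming.
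4. Score a subset of every assay and treatment manually. Calculate automated minus manual values, and test for a method effect and a method-by-treatment interaction. This is the step that reveals the direction and size of the bias.
5. Record the last crossing of the vial's midline as well, which can expose treatment effects that last movement misses. Have observer and software follow the same body point, and report how many animals never cross.
6. Compare total distance moved among treatments.

The temperature error equals the ramp rate multiplied by the timing error. At 0.1 °C per minute, a false detection twenty minutes late adds 2 °C.

Evidence for the upward bias is narrow, and it may not extend to dry arenas or better noise filtering, so no standard correction exists. Treat unvalidated endpoints as relative measures. Treatment rankings often hold even when the temperatures are wrong.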